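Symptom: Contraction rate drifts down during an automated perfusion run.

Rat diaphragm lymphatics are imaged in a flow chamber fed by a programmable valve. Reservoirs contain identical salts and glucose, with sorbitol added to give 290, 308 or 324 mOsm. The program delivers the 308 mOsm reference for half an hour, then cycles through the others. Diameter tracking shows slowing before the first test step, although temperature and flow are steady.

Likely cause: Sorbitol itself depresses these vessels. Expect 16.5 mM to cost about a fifth of the rate within 10 minutes, and larger doses to cost more. Each reservoir delivers a different dose, so dividing by baseline cannot remove the error.

Remedy: Refill the reservoirs using 16.5 mM glucose and 1, 16.5 or 33 mM mannitol, and verify their osmolarities.

Then shorten the program, because mannitol is dependable for only about 20 minutes and your opening wash would exhaust that. Settle the tissue on a separate glucose-only line. Deliver the mannitol reference for 5 minutes and a single test solution for up to 15, including exchange time. Use fresh tissue for each condition, and run some specimens on the reference throughout.

Before resuming: Compare the rates at your settling and working glucose levels with that at about 5 mM, since high glucose can also inhibit lymphatics. Using non-suppressive levels, confirm that the mannitol reference tracks glucose-only buffer of equal osmolarity. Repeat this check if you lower glucose or change tissue.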